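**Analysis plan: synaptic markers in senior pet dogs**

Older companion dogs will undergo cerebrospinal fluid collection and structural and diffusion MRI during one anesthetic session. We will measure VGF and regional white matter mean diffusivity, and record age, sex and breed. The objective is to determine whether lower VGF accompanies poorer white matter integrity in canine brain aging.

In aging people without dementia, this association weakens and usually loses significance after ventricular adjustment, a dependence that anisotropy masks and standard covariates miss. Whether dogs share it is unsettled, so we will check.

Ventricular volume will be regressed on intracranial volume to obtain a standardized residual. Diffusivity will be modeled from VGF, age, sex and breed, then refitted in the same dogs with that residual added. Attenuation will not be taken as proof of artifact, since adjustment may remove genuine degeneration. Both VGF coefficients will be reported with confidence intervals.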